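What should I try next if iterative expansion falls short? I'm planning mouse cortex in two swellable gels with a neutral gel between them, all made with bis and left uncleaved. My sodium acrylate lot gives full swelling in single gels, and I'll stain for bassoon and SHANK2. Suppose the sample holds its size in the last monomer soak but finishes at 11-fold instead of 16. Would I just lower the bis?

Best answer: Bad acrylate is the usual suspect, but your lot's performance in single gels argues against it.

What your protocol adds to a single gel is fresh polymerization within finished polymer. A solid can be fully set and still carry groups capable of reacting. If growing chains pick them up, the material gains cross-links that appear nowhere in its recipe.

In your case, bis attached by one end leaves its other vinyl group available to the following gel. If landmarks confirm that your sample entered the last soak at about fourfold and kept that size until the gel set, the loss would lie in the final swelling, which is where ties between networks would probably act. Excess cross-linker is also possible, but cutting it first could leave you with an unstable gel while the networks still bond.

So first try spending the leftover vinyl groups with radicals while no monomer is present. Put the expanded first gel in pure water containing 0.2% APS and 0.2% TEMED, and shake gently for 2.5 hours at 37 °C. Clear the initiator with water for 30 minutes at 37 °C, then 30 minutes at room temperature. Give the neutral gel the same treatment, and confirm that your stain tolerates it. Keep an adjacent slice untreated and measure landmarks in both. If bonding is the limit, the treated slice should swell further. Only if it doesn't would I reduce the bis.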